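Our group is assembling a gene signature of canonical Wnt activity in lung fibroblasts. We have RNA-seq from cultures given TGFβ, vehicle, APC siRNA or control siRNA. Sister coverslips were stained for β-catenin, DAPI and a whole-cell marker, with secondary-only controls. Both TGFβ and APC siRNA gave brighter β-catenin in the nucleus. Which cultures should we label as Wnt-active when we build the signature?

Labelling every culture with bright nuclei as active could fill your Wnt signature with ordinary TGFβ response genes. TGFβ can enlarge all of a fibroblast's β-catenin pools, including nuclear and dephosphorylated protein, without inducing Wnt transcription.

To separate these possibilities, let A represent cytoplasmic abundance, E nuclear enrichment and k staining efficiency. A cell's measured means are then:

**N = kAE + Bn**

**C = kA + Bc**

Here Bn and Bc are the compartment backgrounds, measured in secondary-only cells. Raising either A or E increases N, so N alone is ambiguous. Subtracting and dividing eliminates kA:

**E = (N − Bn) / (C − Bc)**

Calculate E cell by cell, summarise per experiment, and compare each treatment with its paired control. Provisionally label a condition active only if both N and E increase. APC knockdown should qualify, while TGFβ may leave E level or slightly lower.

This pattern rests on limited evidence, and not every lab finds it. Before fixing the labels, check that AXIN2 in your RNA-seq agrees with them.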